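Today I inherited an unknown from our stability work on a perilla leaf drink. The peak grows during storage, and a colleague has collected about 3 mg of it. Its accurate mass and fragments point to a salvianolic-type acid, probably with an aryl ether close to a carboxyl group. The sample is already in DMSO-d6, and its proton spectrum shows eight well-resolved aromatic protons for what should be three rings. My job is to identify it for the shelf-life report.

I should put a few microlitres of D2O into that tube and recount before drawing anything. Eight protons tempt me to draw two trisubstituted rings and one tetrasubstituted ring, but eight is just the least there could be. Such acids can lose aromatic and oxymethine signals to broadening without the other peaks looking wrong.

I'll overlay the two spectra, scale them to a sharp one-proton peak, and include anything that emerges, however squat. Formula H minus observed C–H minus exchangeable H will tell me what is still missing, provided I don't invent hydroxyls to close the gap. An unpartnered 2 Hz splitting would also betray an unseen meta proton.

Ordinary HSQC could miss the same site. If carbons or correlations are lacking, I'll book HSQC and HMBC at roughly 328 K, with methanol-d4 or acetone-d6 as fallbacks. There is little precedent, so I can't predict how many peaks will return, if any. Ring patterns come last, followed by linkages from HMBC and, where needed, NOESY.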